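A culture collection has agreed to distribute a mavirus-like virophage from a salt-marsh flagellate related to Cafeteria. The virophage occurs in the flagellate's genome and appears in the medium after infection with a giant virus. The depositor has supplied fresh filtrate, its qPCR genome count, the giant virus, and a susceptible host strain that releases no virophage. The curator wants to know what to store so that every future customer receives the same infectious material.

Begin with what the count measures. qPCR detects genomes whether or not they can infect, and free mavirus-like particles reportedly lose infectivity on freezing. Frozen filtrate could therefore count well and be useless. The source flagellate is also unreliable, since each induction can release a different mixture. An integrated genome, however, is inherited and survives whenever its cell does. The thing to freeze is thus a cloned carrier cell.

Carriers must stay alive, so remove the giant virus with two 0.22 µm filtrations. Within two weeks, add several doses of the refrigerated filtrate alone to the strain that releases nothing. Allow a week for integration, transferring 1 ml into 20 ml every second day.

Wash the cells and measure polymerase B, since inactive remnants also carry integrase. With a host reference gene and a one-copy calibrator, mean copies per genome are m = 2^(−ΔΔCt). Otherwise, use standard curves.

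If integrations are independent, copy numbers follow a Poisson distribution. The carrier fraction is 1 − e^(−m), and the fraction of carriers with multiple copies is 1 − m·e^(−m)/(1 − e^(−m)). Choosing m = 0.1–0.3 gives 10–26% carriers, of which only 5–14% have multiple copies.

Cloning at 0.3 cells per 200 µl well puts about 29 cells on a 96-well plate, and hence only a few carriers. Seed several plates, screen after a week, and cryopreserve positives and unmodified host by a tested protocol. Refrigerate the giant virus and renew it every few months.

Reactivation needs that virus. Infect thawed, expanded carriers at 7 × 10⁵ cells/ml and a multiplicity of 0.01–0.1. At 90% death, filter twice and count DNase-resistant genomes, which can overstate infectious particles five- to tenfold. Amplify the small yield once in unmodified host, with giant virus at multiplicity 0.1 and virophage at 0.01 or less, because excess virophage suppresses its helper.

These settings come from Cafeteria, and both freezing damage and recovery after years are poorly documented. Before distribution, recover frozen cells in replicate beside infected unmodified host, confirm dependence on the giant virus, and sequence the product.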